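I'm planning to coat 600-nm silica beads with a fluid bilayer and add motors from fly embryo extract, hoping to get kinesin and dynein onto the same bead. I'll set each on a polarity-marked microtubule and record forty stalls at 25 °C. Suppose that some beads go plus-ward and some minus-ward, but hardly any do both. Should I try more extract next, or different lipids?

All forty of your observations would follow from a single initial positioning. When repeats inherit the same restricted view, they agree with each other and miss the same things. Plankton researchers meet this when they infer feeding habits from RNA: changing the reference database can reverse the call, probably because genes missing from a reference look silent. Resampling the reads doesn't expose that.

Your view is the patch of bead facing the microtubule. On similar latex beads, one placement badly undercounts those with both motors, probably because the bead can barely rotate. A fluid coat is no guarantee, as motors probably diffuse through the patch faster than they bind. For silica and fly motors this is only a suspicion, but you could be reformulating a preparation that already works.

Before changing it, test other orientations, because a string of one-way stalls identifies only the motors currently engaged. Raise the bead clear of track and coverslip, shutter the trap briefly while watching it tumble, then recapture it and try the same microtubule. If all beads carry both and directions split evenly, about half should reverse on one retest, whereas separate populations should give none. To classify individuals at that split, take six active placements, each counted as one trial.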